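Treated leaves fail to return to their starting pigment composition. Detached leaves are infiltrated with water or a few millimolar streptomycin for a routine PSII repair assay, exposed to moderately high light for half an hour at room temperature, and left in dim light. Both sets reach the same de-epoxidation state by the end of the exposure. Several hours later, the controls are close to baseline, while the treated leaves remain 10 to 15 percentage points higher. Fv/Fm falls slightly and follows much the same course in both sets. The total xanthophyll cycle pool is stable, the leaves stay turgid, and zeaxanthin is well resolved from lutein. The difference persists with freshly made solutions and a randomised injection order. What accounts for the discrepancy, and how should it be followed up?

The likeliest explanation is that streptomycin slows zeaxanthin epoxidation, which it can do even after stress mild enough to leave Fv/Fm the same as in controls. Equal peaks and a stable pool point to slower reconversion, similar Fv/Fm argues against extra photoinhibition, and the checks already made leave little room for an analytical artefact.

Reduced zeaxanthin epoxidase (ZEP) activity is the first candidate, even though the enzyme is nuclear encoded. The effect appears indirect and may be a response to blocked PSII repair, although that link is unproven. Loss of ZEP protein, mainly a concern after severe stress, and continued de-epoxidation in dim light are less likely.

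The most useful experiment compares water, streptomycin at about 0.3, 1 and 3 mM, lincomycin at 1 mM, and a matched sulfate control. Sample before and after exposure and at 1, 2 and 4 hours, using at least four plants. Confirm in stronger light that both antibiotics block repair. Dose-dependent retention with streptomycin alone indicates a side effect, whereas retention with both implicates chloroplast translation.

A ZEP immunoblot then separates protein loss from reduced activity. Use total leaf extracts, since much of the enzyme can be stromal. Infiltrating dithiothreitol after the exposure, in both sets, blocks further de-epoxidation, so a persisting gap points to the epoxidase. Direct inhibition is unlikely, but can be checked by adding streptomycin to an in vitro epoxidation assay, such as one using isolated thylakoids.

For routine repair assays, use lincomycin only if it leaves pigment recovery unaffected, as it may share the effect. Otherwise, measure pigments alongside Fv/Fm, since retained zeaxanthin can confound quenching measurements.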